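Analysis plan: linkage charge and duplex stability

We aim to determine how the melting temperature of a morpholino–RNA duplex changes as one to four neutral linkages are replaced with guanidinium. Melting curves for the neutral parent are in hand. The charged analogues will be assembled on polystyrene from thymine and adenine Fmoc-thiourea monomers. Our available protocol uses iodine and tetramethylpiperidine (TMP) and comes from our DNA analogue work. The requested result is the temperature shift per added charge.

The estimate requires strands with their intended length and charge, so the synthesis must be amended first. TMP, although hindered, is a secondary amine that competes with the morpholino chain end for the carbodiimide intermediate. Its adducts become the chief by-products, and chains left uncoupled could distort the melting curves.

All guanidine couplings will therefore use a large excess of N-ethylmorpholine (NEM). This tertiary base forms no stable guanidine, and generous loading improves coupling without cleaving Fmoc. Merely reducing TMP would retain the competitor.

The best loading is not established, so we will pilot about 5, 10 and 20 equivalents and adopt the point where yield plateaus. Resin in dry dichloromethane will receive iodine, NEM and lastly thiourea. These steps will be manual, since sulfur can clog the synthesizer.

Each purified strand must show the calculated mass, with each coupling adding the thiourea mass minus 33.99 Da before deprotection. Only verified strands will be melted, at matched concentration and ionic strength. We will then plot melting temperature against guanidinium count and report a slope if the relationship is linear.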